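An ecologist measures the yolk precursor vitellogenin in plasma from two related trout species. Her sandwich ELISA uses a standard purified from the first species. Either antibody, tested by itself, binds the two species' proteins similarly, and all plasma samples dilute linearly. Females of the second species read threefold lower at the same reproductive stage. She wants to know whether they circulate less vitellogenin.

1. What is wrong with the usual practice of sharing a standard?

It assumes equal detection after capture, which neither separate affinities nor linearity establishes. Severalfold errors are possible, perhaps because capture alters another epitope.

2. How should she check?

She should purify both species' proteins, quantify them independently, and assay their dilutions together in vitellogenin-free plasma. Apparent concentration on the original curve divided by known concentration reveals any bias, which she cannot predict beforehand.

3. When is a biological explanation justified?

It is justified if the difference remains after each species is read against its own protein.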